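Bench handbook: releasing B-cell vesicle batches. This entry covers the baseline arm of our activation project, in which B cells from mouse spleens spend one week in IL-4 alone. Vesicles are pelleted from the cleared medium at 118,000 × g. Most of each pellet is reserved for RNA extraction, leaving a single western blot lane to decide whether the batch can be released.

1. Probe for CD9. Detectable tetraspanins vary with stimulus, and CD9 is the dependable one after a week in IL-4 alone.
2. Do not require CD81 or CD63, because good batches could fail. CD81 becomes strong with lipopolysaccharide (LPS), and CD63 with LPS plus IL-4.
3. Confirm your antibody on a pilot batch, as this pattern rests on limited evidence.
4. Run 10 µg, non-reduced, beside processed cell-free medium, because serum can supply CD9.
5. Release batches whose CD9 clearly exceeds that control and which lack calnexin, a debris marker that must appear in cell lysate.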